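When fragments are missing from a protease's mass spectrum, a hasty reader blames the final analysis. But the protease can cut itself earlier, during hours in a solution meant to unfold it, possibly because active molecules digest unfolded ones. In general, a weak result may originate in a supposedly idle preparation step.

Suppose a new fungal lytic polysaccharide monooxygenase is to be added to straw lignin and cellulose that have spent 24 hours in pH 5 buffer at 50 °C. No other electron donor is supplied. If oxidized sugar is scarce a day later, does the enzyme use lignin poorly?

Again, the ingredients have time to react before the test begins.

| Part | Protease | Monooxygenase |
|---|---|---|
| Wait | Unfolding | Warm soak |
| What changes | The protein | Lignin or cellulose, by an unknown route |
| Possible loss | Expected fragments | Oxidized sugar |
| Wrongly blamed | The analysis | The new enzyme |

The conclusion would be premature, because pre-incubating lignin with cellulose can itself lower the yield, even with all liquid retained. Not every laboratory finds this, so test it.

- Combine dry lignin (10 mg/mL), cellulose (2%), buffer and enzyme at one sitting.
- Run soaked mixtures alongside, in replicate, with equal time after enzyme addition.
- Include no-enzyme and no-donor blanks, and confirm activity with 1 mM ascorbate.
- Assess the enzyme's use of lignin from the fresh mixtures.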